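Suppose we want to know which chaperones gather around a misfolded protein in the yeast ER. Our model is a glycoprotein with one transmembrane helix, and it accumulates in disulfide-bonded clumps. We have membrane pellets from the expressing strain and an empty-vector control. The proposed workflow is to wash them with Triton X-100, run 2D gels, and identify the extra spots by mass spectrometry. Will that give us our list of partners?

You can identify only what reaches the gel. Triton can enlarge these membrane-bound clumps so that sample buffer no longer dissolves them, and trapped partners may be discarded with them. So wash without detergent, or not at all. Put the membranes straight into 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, mix for an hour at room temperature, and clarify. We know this from few proteins, so before picking spots, immunoblot equal shares of extract and pellet, boiled in reducing SDS, to confirm that your glycoprotein dissolved.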